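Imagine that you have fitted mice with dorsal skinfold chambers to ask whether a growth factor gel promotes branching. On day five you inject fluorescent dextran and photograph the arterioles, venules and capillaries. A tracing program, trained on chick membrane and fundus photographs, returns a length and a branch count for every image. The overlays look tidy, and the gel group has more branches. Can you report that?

Those counts come from junctions in whatever lines the program draws, and on unfamiliar images it can draw one thick vessel as a mesh. It can also mark one fork repeatedly. Little length is added, so counts can reach about ten times yours while lengths agree. Mere widening could pass for branching.

So go to the widest vessels first, in both groups. Mark their forks yourself, then magnify the overlay. You want one centerline per vessel and one marker per fork. If extras are common, or differ between groups, count by hand.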